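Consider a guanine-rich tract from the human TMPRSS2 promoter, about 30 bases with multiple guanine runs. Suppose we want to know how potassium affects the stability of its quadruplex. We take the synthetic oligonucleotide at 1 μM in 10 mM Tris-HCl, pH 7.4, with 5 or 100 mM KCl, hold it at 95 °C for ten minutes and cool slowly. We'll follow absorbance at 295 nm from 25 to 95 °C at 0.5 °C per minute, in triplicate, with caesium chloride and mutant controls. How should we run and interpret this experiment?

Let's start with what this method works best on: short strands, such as telomeric repeats, that fold on themselves, equilibrate quickly and melt within the accessible range. Absorbance at 295 nm then falls as the quartets unstack, and the midpoint measures stability. Does our tract behave that way?

First, we could be melting a complex of several strands. To mislead us, that complex would have to hold a sizeable share of the DNA. But with four or more guanine runs, a strand can fold without finding a partner, and at 1 μM association is slow and strongly disfavoured. Assembly is mainly a concern at much higher concentrations, or with too few runs to fold alone. We can expect intramolecular folding to dominate, and an unchanged midpoint at 5 or 10 μM would confirm it.

Second, promoter tracts can be more stable and more varied than telomeric repeats. Extra runs allow alternative folds, which may broaden the transition, and in 100 mM potassium the upper baseline may lie near our 95 °C limit. That would limit how precisely we can quote a midpoint, but it would not obscure the direction of the potassium effect, and we would see the problem in the curve.

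So we run it as planned, in stoppered 1 cm cuvettes with buffer blanks, since the signal is small, and we record cooling as well as heating to check equilibrium. We fit both baselines and take the half-folded point as an apparent melting temperature, reporting a lower bound if melting is incomplete. We expect a clearly higher value at 100 mM than at 5 mM KCl, roughly by 10 to 25 °C. A much weaker or absent transition in matched caesium chloride and in the mutant then supports a quadruplex specifically stabilised by potassium.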